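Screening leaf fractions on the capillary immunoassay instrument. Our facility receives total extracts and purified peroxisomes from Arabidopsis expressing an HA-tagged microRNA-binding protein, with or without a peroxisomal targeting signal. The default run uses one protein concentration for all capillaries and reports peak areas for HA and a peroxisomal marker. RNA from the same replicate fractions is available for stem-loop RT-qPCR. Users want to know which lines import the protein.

1. Call import from RT-qPCR of a known bound microRNA, requiring reproducible peroxisomal accumulation only with the signal. HA fusions can deliver efficiently yet give almost no organelle peak, even with antibodies against the protein itself.
2. Verify microRNA in both total extracts and similar marker recovery, so that the comparison is fair.
3. Titrate peroxisomal protein upward for the fusion, within the instrument's range, because the marker's loading may miss it. Report both concentrations.
4. Keep lines that deliver, whatever their peak. Evidence is limited, so check each construct.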